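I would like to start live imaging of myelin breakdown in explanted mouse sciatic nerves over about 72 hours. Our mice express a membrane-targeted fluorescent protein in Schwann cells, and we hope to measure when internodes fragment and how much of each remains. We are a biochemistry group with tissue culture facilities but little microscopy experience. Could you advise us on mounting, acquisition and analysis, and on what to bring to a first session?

I would use an inverted spinning disk confocal with a humidified incubator at 37 °C and 5% CO2. A point scanner at low power also works, while widefield is best kept for teased fibers. Expect fragmentation into ovoids to begin around 24 to 48 hours.

Cut 5 to 10 mm segments without stretching them, remove the epineurium and gently separate small bundles. Place them in glass-bottom dishes with #1.5 coverslips, held under a slice anchor or in collagen gel. Use 2 to 3 mL of phenol red-free DMEM with 10% serum and antibiotics. Fully teased fibers are easier to trace but more easily damaged.

Start with a 20× dry objective, about 0.5 µm pixels and 1.5 to 2 µm steps through the nearest 40 µm, every 30 minutes. Choose four to six positions at least 1 mm from the cut ends, and tile along the fibers, because adult internodes often exceed 500 µm. Prewarm the microscope for two hours, enable hardware autofocus and use the lowest usable power. Compare with a dish imaged only at the start and end to detect light damage. If you cannot book three days, image gridded dishes every 6 to 8 hours.

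In Fiji, correct drift and trace each internode with SNT. Record the first break that persists for three frames, fragment number and summed length relative to baseline. Check gaps with the contrast raised, since dim membrane can connect bright beads. Use mice as your replicates, and confirm breakdown with MBP staining, because your reporter labels Schwann cell membrane generally.

For the first session, bring a mounted fresh nerve, one cultured for 48 hours, a reporter-negative nerve, spare medium, forceps, the fluorophore's name and a large drive. Run overnight before attempting 72 hours, as evaporation and drift usually show up by then.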